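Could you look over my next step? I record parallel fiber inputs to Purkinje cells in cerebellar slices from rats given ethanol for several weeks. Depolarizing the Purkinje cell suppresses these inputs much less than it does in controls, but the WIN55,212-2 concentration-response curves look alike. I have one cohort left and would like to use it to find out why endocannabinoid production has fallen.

Blaming production now could put the defect on the wrong side of the synapse. WIN can retain its potency and maximum when CB1 signaling is badly compromised, probably because efficacious agonists have receptors to spare.

Spend the cohort on two more revealing agonists. Build curves for 2-AG, which bypasses production, starting at 0.1–10 µM, and for the partial agonist THC, starting at 0.01–1 µM. These ranges come from cultures, so raise them as needed to reach plateaus in slices. Evoke currents every ten seconds, because faster stimulation reduces THC's effect, and keep WIN as a comparator. Fit percent inhibition from baseline with logistic curves, then compare EC50s and maxima.

If 2-AG underperforms, retest a submaximal concentration with 1 µM JZL184 to block degradation, confirming that suppression after depolarization lasts longer. A remaining deficit alongside weak THC responses indicates reduced CB1 function, though not necessarily fewer receptors. Pursue supply if all three agonists behave normally.

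The evidence is limited and varies among labs, so check in interleaved recordings whether the agonists actually diverge at your synapse.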